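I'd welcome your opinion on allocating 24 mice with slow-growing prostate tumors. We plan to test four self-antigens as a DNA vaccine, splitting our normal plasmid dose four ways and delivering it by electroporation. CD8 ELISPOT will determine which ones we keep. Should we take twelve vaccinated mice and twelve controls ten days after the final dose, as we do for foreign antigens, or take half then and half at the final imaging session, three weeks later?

Your first option judges weak stimuli by a deadline that suits strong ones. Under such a rule, whatever merely needs longer is classed as ineffective, and extra replicates just measure the premature answer more precisely.

The red cell drug Yoda1 illustrates this. It dehydrates cells in minutes in saline but needs hours in culture medium, where a saline timetable misses the effect.

Foreign antigens supply your fast timetable, and quarter-dose self-antigens may fall behind it, so you could reject a real immunogen. With VSV delivery, CD8 responses to a tumor self-antigen can increase between days 10 and 30, turning from negative to positive at a pooled dose. Whether DNA vaccines do likewise needs checking.

Take the second option, and let the later harvest decide. Assign dates now, with six vaccinated mice and six dose-matched irrelevant-plasmid controls at each. A slow response should stand further above its controls at day 31. Discard nothing at day 10, and retest late negatives individually at the full plasmid dose.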